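Keep purmorphamine through midbrain patterning, even when FOXA2 is high

In at least one human pluripotent line undergoing feeder-free midbrain dopaminergic differentiation with dual SMAD inhibition, continuing purmorphamine through patterning markedly raises the EN1-positive fraction compared with earlier withdrawal. About half the cells express EN1 by day 13, while the already high FOXA2, LMX1A and OTX2 percentages stay flat. It is tempting to read widespread FOXA2 as a sign that Hedgehog stimulation has finished its job, but an exposure sufficient for FOXA2 can leave EN1 low.

Early withdrawal is one cause of low EN1 at day 13. Continued signalling possibly induces EN1 in incompletely specified cells, but this is unproven. It could instead bring forward a rise that time and late WNT stimulation would produce anyway.

By default, add 2 µM purmorphamine and 100 ng/mL SHH (C25II) on day 1, and keep purmorphamine until patterning ends. Keeping SHH as well raises EN1 transcripts further, but gives a similar positive fraction at day 13. Either way, about half the cells remain EN1-negative.

To raise EN1 further, pattern until day 16, with CHIR99021 at 0.8 µM from day 0 and 7 µM for days 11 to 16. These doses apply to Neurobasal/B27 without KnockOut serum replacement; retitrate CHIR99021 if you use serum replacement. With both Hedgehog agonists kept to day 16 and 100 ng/mL FGF8b from day 9, this complete schedule gives about 90% EN1/LMX1A double-positive cells.

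Late FGF8 improves progenitor and TH-positive neuron yield, but with short Hedgehog exposure, further FGF8 rescheduling does not give robust EN1 and can lower TH. Do not lengthen Hedgehog exposure by starting on day 0: in at least one related schedule, this lowers LMX1A or, with early WNT activation, increases batch variability.

The complete schedule works in at least one embryonic line and in derivatives of one patient iPSC line. The benefit of longer Hedgehog exposure itself is unproven beyond one line, in protocols that already induce EN1, and for mature neuron yield or graft performance.

If you have an established protocol, stain your usual harvest for EN1, LMX1A, FOXA2 and OTX2. If only EN1 is low, split one differentiation between usual withdrawal and continuous 2 µM purmorphamine, changing nothing else. Count EN1/LMX1A double-positive cells among all nuclei on day 16. If extension wins with FOXA2 and OTX2 preserved, confirm it in two more differentiations and adopt it. Otherwise, keep your usual withdrawal, harvest on day 16, and adjust the CHIR99021 boost if EN1 remains low.

Keep a schedule that already gives high EN1/LMX1A co-expression. When EN1 is low, extend purmorphamine, however widespread FOXA2 is.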